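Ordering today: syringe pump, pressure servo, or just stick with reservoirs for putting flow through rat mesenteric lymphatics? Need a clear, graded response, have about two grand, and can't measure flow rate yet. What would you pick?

Stick with reservoirs. They give smooth, graded flow with a known pressure at each end, and they are the standard way to show flow inhibition in these vessels. A two-channel servo will probably exceed your budget, and a syringe pump can pulse at low rates and drive up pressure unnoticed if a tip blocks.

I would spend the money on two sliding reservoir mounts with scales, good stopcocks, pipette glass and, if you lack them, two low-range pressure transducers. Then run it like this:

1. Use a pair of pipettes with matched resistance and tips as wide as the vessel accepts, typically 80 to 100 µm. Keep the same pair throughout, since they largely set the flow.
2. Mount a short, two-valve segment of consistent length, about 2 to 3 mm, with the valves pointing towards the outlet. Segments with three or four valves often barely respond at gradients up to 4 cmH₂O, probably because their extra resistance lowers shear. Zero both reservoirs at bath level.
3. Equilibrate at 37°C with both ends at 5 cmH₂O until contractions are steady, usually 30 to 60 minutes.
4. Apply gradients of 1, 3, 5 and 7 cmH₂O for about five minutes each, raising the inlet and lowering the outlet equally. For example, 6.5 and 3.5 gives a gradient of 3 without changing mean pressure.
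5. Return to zero gradient to confirm recovery, and finish in calcium-free saline for passive diameter.

Expect contraction frequency and amplitude to fall as the gradient rises, although mesenteric vessels are less flow-sensitive than thoracic duct. Plot the response against pressure gradient, which is accepted practice. For a cheap flow estimate, time a meniscus along a horizontal capillary of known bore on the outlet. If the response is weak, check for bubbles or a blocked tip first, then test the endothelium with 1 µM acetylcholine. If you need longer segments and they respond poorly, try 1 mM L-arginine in the luminal saline to support nitric oxide production, and report those responses as enhanced. It competes with L-NAME, so do any blockade in separate, unsupplemented vessels.

A syringe pump becomes the better choice when you need a known flow rate and can monitor pressure, while a servo earns its price for automated ramps or oscillating gradients.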